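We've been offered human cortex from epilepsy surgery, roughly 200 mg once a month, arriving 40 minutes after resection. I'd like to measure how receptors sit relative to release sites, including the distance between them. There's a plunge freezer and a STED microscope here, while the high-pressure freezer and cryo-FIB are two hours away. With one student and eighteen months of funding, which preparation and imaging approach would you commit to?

I'd commit to chemical fixation and STED. Eighteen months gives you perhaps a dozen usable donors, too few to develop a cryo-FIB workflow at a distance, and tissue is too thick to vitrify by plunging.

- Collect into cold, carbogenated cutting solution, or fix in theatre if permitted. Immerse 1 mm slabs in 4% paraformaldehyde for one to two hours, since overfixation masks receptors.
- Cryoprotect in 30% sucrose, bank most of the tissue, and cut 10 to 20 µm sections.
- Label Munc13-1 as your release site proxy and AMPA receptors or GluN1, with PSD-95 in confocal. STAR 635P and Alexa 594 share 775 nm depletion, which minimizes channel offset.
- Measure lateral distances in face-on synapses against randomized positions, and axial separation in side views. Expect 40 to 60 nm resolution, with cluster centers located more precisely.

Spend the first three months validating antibodies on rodent cortex with the same 40 minute delay. Treat donors as your replicates, record distance from the seizure focus, and image unstained sections to recognize lipofuscin.

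If labeling is weak, try glyoxal fixation or antigen retrieval. If clusters remain unresolved, add fourfold expansion. Plunge-frozen synaptosomes are better if membrane geometry becomes the priority, although identifying receptors is much harder. In that case, favor terminals with a sealed postsynaptic compartment for distances across the cleft, and measure those with only an open membrane patch separately, since their clefts may widen during isolation.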